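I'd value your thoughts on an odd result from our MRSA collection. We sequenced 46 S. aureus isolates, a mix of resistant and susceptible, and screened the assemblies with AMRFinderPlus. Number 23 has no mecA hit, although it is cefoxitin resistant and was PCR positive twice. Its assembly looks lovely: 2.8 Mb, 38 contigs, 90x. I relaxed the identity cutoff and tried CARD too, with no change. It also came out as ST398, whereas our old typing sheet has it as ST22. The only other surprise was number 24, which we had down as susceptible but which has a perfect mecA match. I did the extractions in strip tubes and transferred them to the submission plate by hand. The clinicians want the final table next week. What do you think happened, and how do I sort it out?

Most likely 23 and 24 were swapped. Neighbouring samples with opposite surprises, plus a changed sequence type, fit a slip during extraction or plate loading. Losing SCCmec would not turn ST22 into ST398, and a swapped sample still assembles beautifully, so further database searches won't help.

Look at the MLST result for 24 first. If it is ST22, you very nearly have your answer, especially if your old records put the real 24 in ST398. Check the rest of that strip against the typing sheet too, since a reversed strip or an exchange between two resistant isolates could go unnoticed.

Then confirm it at the bench, which should take two or three days:

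- Streak both isolates from the original stocks and check purity.
- Repeat the 30 µg cefoxitin disc test and mecA PCR on fresh colonies, with controls.
- Run the same PCR on the leftover extracts and, if available, the submitted DNA. Adding spa typing will help tie each stock to its genome.

The pattern tells you where it happened:

- If stocks and extracts both show 23 positive and 24 negative, the swap came at plating or later, so check the plate map and the provider's sample sheet.
- If the stocks are right but the extracts are reversed, it happened while growing up or extracting the cultures.
- If the stocks are reversed too, go back to the earliest cultures and check the freezer labels.

If genome 24 is not ST22, consider a wider mix-up or mixed stocks, and test several colonies from each.

I'd send fresh extracts of both for sequencing now, given the deadline. If the typing and PCR confirm a simple swap, reassign the genomes and record the correction, keeping the original files. Should it still be unresolved next week, give the clinicians the table with those two genomes marked as pending, and keep 23 reported as MRSA on its phenotype and PCR.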